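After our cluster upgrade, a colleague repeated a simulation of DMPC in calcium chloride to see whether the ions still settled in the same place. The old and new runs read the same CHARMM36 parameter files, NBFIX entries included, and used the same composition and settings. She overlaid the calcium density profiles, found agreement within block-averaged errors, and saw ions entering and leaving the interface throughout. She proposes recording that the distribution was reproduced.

Her conclusion is sound. Matching profiles can mislead when force fields treat calcium–oxygen contact differently, as NBFIX and charge scaling do, because coordinated and hydrated ions can occupy one depth. Comparing binding then takes a count of direct contacts. Here both runs use identical interactions, so nothing in the model shifts the balance between those states. Centering the bilayers, binning calcium identically and comparing the curves within their uncertainties answers her question. She can file the overlay and continue using the upgraded cluster.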